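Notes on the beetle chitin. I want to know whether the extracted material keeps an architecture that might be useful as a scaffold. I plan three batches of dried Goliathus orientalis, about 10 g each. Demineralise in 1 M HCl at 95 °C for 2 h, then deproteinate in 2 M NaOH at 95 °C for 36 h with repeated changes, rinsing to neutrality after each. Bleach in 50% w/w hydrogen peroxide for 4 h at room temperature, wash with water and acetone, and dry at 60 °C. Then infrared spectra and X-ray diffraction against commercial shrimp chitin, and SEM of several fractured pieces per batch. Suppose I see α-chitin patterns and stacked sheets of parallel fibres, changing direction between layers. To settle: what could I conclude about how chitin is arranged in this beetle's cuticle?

We are looking at cuticle after removing its minerals, protein and pigment, so we need to ask whether the treatment could have produced the features we see.

Let's take the peroxide first. At 50% it can oxidise chitin, shorten chains and roughen or loosen fibres. But four hours at room temperature should mainly affect pigment and accessible surfaces, since crystalline chitin is insoluble and tightly hydrogen-bonded. To mislead us about the arrangement, it would have to free the fibres and reassemble them into parallel sheets with changing directions. Damage would instead give us fraying and lost order, so ordered layers across three batches are very likely inherited from the beetle.

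Could the acid or alkali have changed the crystal form? Other forms of chitin can convert to α-chitin, but that generally requires strong swelling in much more concentrated reagents than our 1 M acid and 2 M alkali. We may get some hydrolysis and deacetylation over these long, hot treatments, but α-chitin is also the form we expect in beetle cuticle, so conversion is an unlikely explanation.

Then we have protein removal and drying, which can shrink the material, bundle fibrils and open or collapse gaps between sheets. These effects could be appreciable for dimensions, although they would not create systematic changes in fibre direction.

So we can conclude that the sampled cuticle contains α-chitin fibres lying parallel within sheets, stacked in different orientations like plywood, and that this organisation survives extraction. If the direction rotates progressively in small steps, we can call it helicoidal, or Bouligand, whereas abrupt turns indicate a cross-ply arrangement. We should report pore sizes, fibre widths and layer spacings as properties of the extracted material. The retained architecture makes it a reasonable candidate for scaffold testing.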